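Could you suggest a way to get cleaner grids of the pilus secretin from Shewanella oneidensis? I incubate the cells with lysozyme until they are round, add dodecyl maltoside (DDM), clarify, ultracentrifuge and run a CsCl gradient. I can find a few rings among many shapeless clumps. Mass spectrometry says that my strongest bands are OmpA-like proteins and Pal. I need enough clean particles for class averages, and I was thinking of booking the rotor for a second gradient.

Move the lysozyme step first. Rounded cells can retain peptidoglycan fragments, which probably tether these proteins into clumps that would follow your secretin through another gradient.

Lyse in DDM, clarify and ultracentrifuge. Resuspend that pellet in 50 mM Tris pH 7.5, 500 mM NaCl, 1% DDM, 5 mM EDTA, protease inhibitors and 0.5 mg/mL lysozyme. Digest the now exposed wall for 15 minutes at 37 °C. Spin at 140,000 × g for 40 minutes and keep the pellet, leaving released proteins behind. Evidence across species is lacking, so compare both orders on one divided culture.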